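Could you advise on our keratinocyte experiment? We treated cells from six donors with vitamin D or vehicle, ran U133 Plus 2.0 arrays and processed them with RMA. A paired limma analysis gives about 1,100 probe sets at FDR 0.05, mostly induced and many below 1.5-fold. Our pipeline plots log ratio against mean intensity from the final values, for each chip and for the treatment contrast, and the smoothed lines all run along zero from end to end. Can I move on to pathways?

Yes, you can. A long list of small, mostly one-way changes deserves suspicion when the summarized values drift with intensity, because unchanged genes get carried into significance. That shows up as a tilt, arch or S in exactly the plots you describe. Your lines are level at zero, so a further normalization on rank-invariant genes would gain you little. Here is what I would do.

First, keep your RMA matrix and your paired model. Pairing accounts for baseline differences among donors, which helps explain why you can detect modest effects.

Second, retain the FDR threshold you chose. You have no need to add a fold-change cutoff to hide normalization artifacts, although effect size is useful for picking genes to pursue.

Third, run enrichment separately for induced and repressed genes. Collapse probe sets to genes, and use the genes that you actually tested as the background.

Finally, confirm the few transcripts central to your conclusions by qPCR in fresh cultures, and include the existing plots in your supplement.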